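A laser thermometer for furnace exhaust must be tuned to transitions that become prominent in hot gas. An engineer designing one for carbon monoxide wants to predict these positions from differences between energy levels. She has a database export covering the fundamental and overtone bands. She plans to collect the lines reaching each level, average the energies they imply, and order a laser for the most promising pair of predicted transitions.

The laser order depends on each line being collected under the right level. Even a respected database can attach the wrong branch to many lines with sound positions, intensities and lower states. Exchanging P and R changes upper J by two, which for this molecule near J = 20 places an energy in a group about 150 cm⁻¹ away. Averaging in one such line could move a prediction beyond a diode laser's tuning range.

The engineer should first retrieve the parent list cited in the records. She should identify each transition there by its lower-state quantum numbers, wavenumber and intensity, and only then compare branches. In disputed cases, or if no parent list is available, she should compare lower-state energy plus wavenumber with trusted levels. A match at J″ − 1 means P, and one at J″ + 1 means R. She can then average under the repaired labels, leaving out purely calculated positions.

The evidence for this fault comes from a different molecule in one database release. Counting the disputed branches shows whether her export needs any repair.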